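A speech researcher who sets feedback software to remove all vowel variation expects none to reach the headphones. Much can remain, probably through tracking errors, so speakers who keep correcting their vowels may wrongly seem not to rely on hearing. Generally, an influence cannot be excluded merely because it is nominally switched off.

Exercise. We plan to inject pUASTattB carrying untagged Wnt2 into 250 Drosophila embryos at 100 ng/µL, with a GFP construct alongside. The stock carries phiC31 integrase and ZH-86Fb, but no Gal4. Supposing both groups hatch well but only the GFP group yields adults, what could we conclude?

Solution. Omitting Gal4 resembles the software setting: it requests zero without guaranteeing it. Basal hsp70 transcription corresponds to the leftover variation, and Wnt-sensitive tissue to the listener. Declaring the deaths independent of Wnt2 would therefore be unjustified, and good hatching argues against injection damage.

The pattern suggests construct toxicity, probably from promoter leak. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can all kill in this vector, although labs' results for Wg are mixed. Further injections, even at 40 ng/µL or 18°C, may recover nothing. Use a backbone flanked by two gypsy insulators, preferably from the outset, and check it by counting larvae, pupae, fertile adults and founders against the control.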